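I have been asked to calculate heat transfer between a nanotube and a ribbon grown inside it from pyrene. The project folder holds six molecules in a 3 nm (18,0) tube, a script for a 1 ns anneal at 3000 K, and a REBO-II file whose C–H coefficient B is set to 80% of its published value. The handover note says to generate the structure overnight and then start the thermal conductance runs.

That 80% means a C–H bond of only about 3.2 eV, well below the roughly 3.7–4.0 eV that ribbons need. With its edges stripped, my carbon could close up, and I would be measuring a cage's conductance. Stock parameters would stall fusion, though. I'll restore B, move the attractive exponent from 1.4344 to 1.54 Å⁻¹, and test 1.50–1.57 in hundredths, keeping every hydrogen. Transport runs can wait until I have a flat, hexagon-rich strip carrying about 0.3 hydrogens per carbon.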